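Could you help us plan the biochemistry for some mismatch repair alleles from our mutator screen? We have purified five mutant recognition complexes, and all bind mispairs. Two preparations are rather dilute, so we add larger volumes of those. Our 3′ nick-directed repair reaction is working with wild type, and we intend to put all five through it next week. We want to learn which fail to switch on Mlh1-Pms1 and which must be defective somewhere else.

A quick pass through one buffer could clear a mutant that really does have an activation defect. At 100 mM KCl, such a protein can match wild type, with fully endonuclease-dependent repair, although it falters at 140 mM. Your dilute preparations may also bring in extra salt and so face a harder test than the others.

Start with a salt budget for every stage. Multiply the volume of each addition by its salt concentration, add the products and divide by the reaction volume. Include all protein stocks, and even out the differences with storage buffer or KCl.

Next, make sure that repair needs Mlh1-Pms1. Try roughly 0.2 nM Exo1 with 5 nM DNA, adjusting until the reaction without Mlh1-Pms1 gives little product. Too much Exo1 bypasses it by digesting around the circle.

Assemble the DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC first, with ATP, 4–5 mM magnesium and 0.5 mm manganese. Give them ten minutes at 30 °C before the other proteins go in. Manganese may not help every preparation, but this step fails with no divalent metal.

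Now comes the part that matters most. Run all five beside wild type at totals of both 100 and 140 mM KCl. Support for that particular upper value is slim, so if your wild type suffers, find the highest concentration in between that spares it.

Use those very same totals for nicking. Withhold Exo1, RPA and polymerase, stop at thirty minutes, and probe the nicked strand after denaturing electrophoresis. A two-hour repair endpoint can make a partial defect look smaller.

Collect at least three experiments and tabulate (mutant − background)/(wild type − background) by salt concentration. A ratio that sinks at higher salt indicates a salt-sensitive defect. Should the assays conflict, recheck their salt, raise it in the one the mutant passes, lower it in the other, and look for both outcomes to reverse.

Finally, keep trusting your genetics if a mutant passes everything. It may lack a function, such as sliding clamp formation, that nicking in a tube can do without.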